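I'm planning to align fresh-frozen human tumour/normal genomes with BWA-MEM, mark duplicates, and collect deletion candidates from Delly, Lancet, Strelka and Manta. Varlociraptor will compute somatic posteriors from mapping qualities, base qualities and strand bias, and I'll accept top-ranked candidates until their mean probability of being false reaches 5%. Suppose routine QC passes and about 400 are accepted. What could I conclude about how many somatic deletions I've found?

Varlociraptor weighs each candidate against the tumour and normal reads, and one minus its somatic posterior is the chance that the call is false. Summing those chances gives the expected number of errors, so 400 distinct calls averaging 5% contain about 20.

That relies on reasonable probabilities, and quality scores are only approximate. Could they be optimistic enough to matter? A clear deletion has several supporting fragments and a well-covered normal without it, so modest score errors hardly move its posterior. They mostly shuffle borderline calls near the cutoff. A large excess of false calls would need many confidently wrong reads, but ambiguous mappings are downweighted, strand artefacts are modelled, and fresh-frozen DNA passing QC gives no particular reason to expect that. Even half again as many errors would leave 370 real calls.

So I'd report roughly 380 true somatic deletions among the 400, at an estimated 5% false discovery rate. That is an expectation for your accepted set, and the tumour may carry others you didn't detect.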